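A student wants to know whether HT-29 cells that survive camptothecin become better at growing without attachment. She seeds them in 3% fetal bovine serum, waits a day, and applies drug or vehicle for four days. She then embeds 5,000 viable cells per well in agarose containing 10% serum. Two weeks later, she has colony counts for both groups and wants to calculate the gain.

Colonies equal viable cells plated times efficiency, E, which reflects both treatment and earlier culture. Days in low serum can push E near zero despite full serum in the agarose. Writing preculture serum in parentheses gives:

E(drug, 3%) − E(vehicle, 3%) = [E(drug, 3%) − E(vehicle, 10%)] + [E(vehicle, 10%) − E(vehicle, 3%)].

Her apparent gain thus combines any advantage over ordinary cells with any suppression of her control. Separating them requires repeating both arms alongside vehicle cells kept in 10% serum. If only the second bracket is positive, the drug may merely preserve an existing ability. Evidence for such suppression is thin, and that bracket tests it in her line.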